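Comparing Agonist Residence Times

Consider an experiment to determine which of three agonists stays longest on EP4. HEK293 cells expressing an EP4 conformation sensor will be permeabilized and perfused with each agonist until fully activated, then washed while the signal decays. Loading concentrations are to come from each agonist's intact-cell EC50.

Permeabilization lowers agonist potency at EP4, roughly fivefold for PGE2, so a load that nearly saturates intact cells can fall well short. Because laboratories disagree about this effect, test each agonist. Perfuse intact and permeabilized cells, matching buffer, albumin and optics, with ten times the intact-cell EC50, then a dose beyond which nothing more happens. Divide the first response by the second, expecting about 0.9 in intact cells. Keep the load if both preparations reach that. If permeabilized cells respond but score lower, fit their full curve and load according to it.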